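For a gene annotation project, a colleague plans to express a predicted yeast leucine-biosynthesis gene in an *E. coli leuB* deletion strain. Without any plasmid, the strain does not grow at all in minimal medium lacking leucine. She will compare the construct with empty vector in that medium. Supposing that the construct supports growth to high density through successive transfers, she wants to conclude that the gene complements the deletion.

An empty-vector comparison can mislead when the vector harms a host that would otherwise grow. In the prophage-carrying metal-uptake mutant GR536, for instance, empty pBAD30 promotes lysis, and an unrelated insert can reduce that loss. The cells then show growth they were already capable of, and the insert gets the credit.

Here the plasmid-free host cannot grow in the test medium at all. Sparing its cells from lysis would still leave them without leucine, so it could not produce sustained growth. The ordinary comparison answers her question, and she can run it in the usual way.

1. Transform the deletion strain with the verified construct and with empty vector. Select on medium containing leucine, so that both can form colonies.

2. Pick several independent colonies of each and grow starter cultures with leucine. Agreement among them ties the phenotype to the plasmid.

3. Wash the cells in leucine-free medium, because carried-over nutrient can support a little growth.

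4. Inoculate minimal medium with and without leucine at the same low density. Keep antibiotic and any inducer the same for both plasmids.

5. Follow OD600 until growth levels off. Both strains should grow with the supplement, while the empty-vector strain should stay flat without it.

6. Dilute the growing unsupplemented cultures into fresh leucine-free medium, as she intends, to show that growth continues after any stored nutrient is gone.

There is no call for an unrelated-insert construct, phage titres or changes to the host, since relief of lysis cannot explain the outcome she is looking for. I approve the plan with its empty-vector control. She should read sustained, construct-dependent growth without leucine as complementation of the *leuB* deletion.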